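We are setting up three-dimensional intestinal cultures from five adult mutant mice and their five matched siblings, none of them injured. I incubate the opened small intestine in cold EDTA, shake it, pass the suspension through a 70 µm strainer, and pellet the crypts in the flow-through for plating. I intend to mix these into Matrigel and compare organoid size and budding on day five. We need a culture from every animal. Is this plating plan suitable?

Direct embedding is the standard approach, and its weakness appears when fetal-like spheroids are sought from a collagenase/dispase digest of the adult wall left after crypt removal. That material often yields nothing unless it is seeded in liquid onto set Matrigel, given an hour to attach, and then covered with gel.

Your pellet, however, consists of crypts released by EDTA. They contain active stem cells and grow readily when suspended in gel, so they need no attachment step. Go ahead with your domes.

Count the crypts and resuspend them in cold Matrigel at the same density for every mouse, starting with a few hundred per 50 µL dome. Plate several domes per animal in a warmed 24-well plate, let them set at 37°C for 10–15 minutes, and add 500 µL EGF/Noggin/R-spondin medium. Refresh it every two or three days, keeping R-spondin throughout because these organoids depend on it.

Process each sibling pair together, score size and budding blind to genotype, and treat the mouse as the unit of replication.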